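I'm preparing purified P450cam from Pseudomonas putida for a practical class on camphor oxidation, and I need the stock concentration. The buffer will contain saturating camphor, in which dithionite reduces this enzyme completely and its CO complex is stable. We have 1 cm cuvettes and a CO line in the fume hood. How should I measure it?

Most people would reach for the CO difference assay, and here they would be right. Concern arises with human CYP11B1 saturated with 11-deoxycorticosterone, where dithionite reduces only part of the enzyme and the assay can undercount it. That case calls for Cymal-5 in place of substrate. Your enzyme reduces completely and holds its CO complex, so all the intact protein contributes.

Reduce a diluted sample, record the baseline, bubble gently with CO and rescan. Calculate µM as (ΔA450 − ΔA490) / 0.091, correct for dilution, and use that value for the class.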